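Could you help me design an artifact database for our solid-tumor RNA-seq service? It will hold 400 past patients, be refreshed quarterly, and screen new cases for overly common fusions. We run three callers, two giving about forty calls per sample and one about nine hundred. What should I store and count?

One of your three inputs will supply over nine-tenths of the records. In any pooled count that lopsided, "often seen" comes to mean "often claimed by the loudest source." If your third caller habitually misreports a pair that is sometimes a real driver, a simple count will label it an artifact, and you'll lose the true cases too.

Store one record per sample, unordered gene pair and caller, with harmonized names, orientation, breakpoints and read counts. Then filter on agreement first and frequency second. Begin by requiring two callers in the same sample, for old and new patients. Divide the past patients who qualify by 400, and remove pairs above 10%, provided that is well clear of your commonest driver. Exempt known pathogenic pairs with two votes. Keep per-caller frequencies so you can discount a habitual vote, and test the scheme on confirmed cases, each excluded from the counts, before going live.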